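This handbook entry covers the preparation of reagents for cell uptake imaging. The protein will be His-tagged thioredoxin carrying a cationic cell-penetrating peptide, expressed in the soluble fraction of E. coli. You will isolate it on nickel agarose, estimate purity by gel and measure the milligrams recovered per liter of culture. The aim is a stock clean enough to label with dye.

1. Split the unclarified lysate equally. Soluble antimicrobial peptide fusions can escape nickel, and sarkosyl improves their capture; this construct needs checking.
2. Process one portion immediately. Mix two for 15–18 hours at room temperature, one plain and one with 0.2% sarkosyl, to distinguish detergent from waiting.
3. Clarify and load onto equal, excess resin for a fair comparison. Wash and elute with imidazole, including 0.2% sarkosyl for the treated portion.
4. Dialyze and assay uptake, since function may suffer.
5. Adopt sarkosyl if it clearly yields more pure, active, unaggregated protein. Otherwise, use the better detergent-free route.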